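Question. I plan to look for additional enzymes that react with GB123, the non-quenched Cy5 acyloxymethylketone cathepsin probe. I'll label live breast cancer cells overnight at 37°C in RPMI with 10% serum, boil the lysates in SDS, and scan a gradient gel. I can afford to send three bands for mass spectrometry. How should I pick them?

Best answer. You want to attribute a signal to one piece of a composite molecule. The remaining pieces may produce that signal unaided, and blocking or removing the whole molecule won't tell you. In malaria parasites, a DNA-binding protein used to test gene-activating domains can drive the reporter by itself, so an idle domain looks active until someone tests the bare protein.

Your warhead is the domain, and the dye-bearing scaffold is the bare protein. Choose by brightness and you could spend a sample on a supposed new enzyme that never reacted.

There is a known culprit. GB123 labels serum albumin without its warhead, and the signal survives a denaturing gel, although the reason is unknown. Expect a strong band near 66 kDa with the inactive amide analog GB125 too, and only a weak one with quenched GB119.

Run GB123 and GB125 side by side, starting at 1 µM for four hours, each with and without an hour's pretreatment with 50 µM JPM-OEt. Bands seen only with GB123 and suppressed by inhibitor are likely cathepsins. Spend your samples on any that are absent with GB125 but survive the inhibitor.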